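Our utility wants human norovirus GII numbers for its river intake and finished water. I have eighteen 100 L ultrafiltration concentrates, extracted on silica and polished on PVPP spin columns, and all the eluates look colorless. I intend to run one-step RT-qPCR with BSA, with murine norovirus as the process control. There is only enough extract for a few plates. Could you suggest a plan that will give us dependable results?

The most useful change is to add T4 gene 32 protein (gp32). Even colorless extracts of treated water can carry enough humic material to delay RNA targets. Expect little from BSA alone, while gp32 may bring the signal forward by five cycles or so.

Allow 0.0625 µL of 10 mg/mL gp32 and 0.5 µL of 20 mg/mL non-acetylated BSA per 25 µL reaction, pipetted into the bulk mix. That gives 25 and 400 ng/µL. Use 5 µL of template, and treat standards identically. Avoid betaine and GC enhancers, which can make these reactions fail.

The recipe is unoptimized and other labs report mixed success, so spend one plate checking it. Run GII RNA spiked into your most inhibitory extracts and water, in triplicate, with no additive, BSA, gp32, and both. Choose the most reliable, least delayed mix.

Afterward, check every extract with a GII spike, accounting for native virus, because murine norovirus can look much less affected. Dilute or repurify if the delay exceeds about two cycles. Dilution comes second because tenfold costs 3.3 cycles. Report persistently inhibited negatives as inconclusive.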